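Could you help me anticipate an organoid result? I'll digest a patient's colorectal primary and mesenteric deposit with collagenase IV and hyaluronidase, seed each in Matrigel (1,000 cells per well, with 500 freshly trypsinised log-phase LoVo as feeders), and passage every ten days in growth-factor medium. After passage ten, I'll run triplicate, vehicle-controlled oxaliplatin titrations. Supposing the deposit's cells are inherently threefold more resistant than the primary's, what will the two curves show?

Your viability readout will respond to whichever cells are alive in the well, patient-derived or otherwise, so the feeders matter. As described, the LoVo are neither irradiated nor mitomycin-treated. They are a colorectal cancer line that grows well in Matrigel, and they will be carried along at every passage.

They start as a third of the cells and double roughly every one to two days, whereas only a fraction of freshly digested tumour cells establish, usually growing more slowly. To stay a minority, LoVo would have to grow no faster than the patient's cells. Just one extra doubling per passage gives about a thousandfold advantage over your hundred days. Even if no patient cells survived, you would still see three-dimensional colonies and tidy, reproducible dose responses.

I therefore expect two nearly superimposable curves, both showing LoVo's oxaliplatin sensitivity, with an IC50 ratio near one. The real threefold difference would be hidden. Leave the feeders out, since colorectal organoids generally don't need them, or use feeders with verified growth arrest. Before titrating, STR-profile both cultures against the patient's tissue and LoVo, and run LoVo alone for comparison. Any cultures already grown this way are best restarted from feeder-free material.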